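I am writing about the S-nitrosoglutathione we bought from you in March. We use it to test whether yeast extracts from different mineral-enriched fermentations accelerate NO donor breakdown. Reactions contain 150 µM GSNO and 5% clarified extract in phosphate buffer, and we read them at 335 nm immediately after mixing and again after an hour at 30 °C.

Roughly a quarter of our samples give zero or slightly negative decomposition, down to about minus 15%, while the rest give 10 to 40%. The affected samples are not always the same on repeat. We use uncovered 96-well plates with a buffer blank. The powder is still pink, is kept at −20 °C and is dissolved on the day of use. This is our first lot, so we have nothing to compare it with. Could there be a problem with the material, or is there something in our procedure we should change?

The likeliest cause is background variation, as faulty material would affect all wells similarly. In a 200 µL well, 150 µM GSNO gives only about 0.08 absorbance, so minus 15% is just 0.012, easily caused by haze or bubbles.

1. Subtract a matching extract-only blank at both times, and respin extracts just before use.
2. Use UV-transparent plates, seal during incubation in the dark, and spin briefly before reading.
3. Run triplicates and, if your experiment allows, raise GSNO to 500 µM.

To check the powder, a fresh 0.5 mM solution should read about 0.45 at 335 nm in a 1 cm cuvette. If it is below about 0.40, send us the reading and lot number. If it passes but negative values persist, measure GSNO by HPLC. Should they cluster in selenite-fed fermentations, read every 30 seconds to check for a dip and rebound, since leftover selenite and thiols might form absorbing products that hide GSNO loss.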